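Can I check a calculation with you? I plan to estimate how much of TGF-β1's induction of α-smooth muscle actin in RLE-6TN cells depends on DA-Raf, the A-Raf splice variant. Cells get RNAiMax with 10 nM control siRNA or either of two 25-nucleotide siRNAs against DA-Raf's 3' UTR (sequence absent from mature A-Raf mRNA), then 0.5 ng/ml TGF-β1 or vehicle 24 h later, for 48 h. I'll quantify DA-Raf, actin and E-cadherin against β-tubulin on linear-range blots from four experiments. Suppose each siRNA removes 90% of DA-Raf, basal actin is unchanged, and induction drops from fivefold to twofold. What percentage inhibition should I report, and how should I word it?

The calculation should use the increase above baseline, since onefold means no induction. With basal actin unchanged, that increase falls from 4 units to 1, so inhibition is (4 − 1)/4, or 75%. Comparing five with two gives 60%, which describes the fall in total actin in stimulated cells.

I did consider whether you might also deplete A-Raf, since the two share a pre-mRNA. However, siRNAs act mainly on mature cytoplasmic transcripts, and your target sequences are absent from mature A-Raf mRNA, so substantial loss is unlikely. An A-Raf blot would document that. Agreement between two siRNAs also makes an unrelated off-target effect unlikely.

Report 75%, calculated within each experiment and given with its uncertainty for each siRNA. You could write: "Depleting DA-Raf by about 90% reduced the TGF-β1-induced increase in α-smooth muscle actin by about 75% (from fivefold to twofold at 48 h), without altering basal expression." That supports DA-Raf being required for most of the induction under these conditions. Don't scale the figure up to complete knockdown or call the remaining quarter DA-Raf-independent, because residual protein could support it.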